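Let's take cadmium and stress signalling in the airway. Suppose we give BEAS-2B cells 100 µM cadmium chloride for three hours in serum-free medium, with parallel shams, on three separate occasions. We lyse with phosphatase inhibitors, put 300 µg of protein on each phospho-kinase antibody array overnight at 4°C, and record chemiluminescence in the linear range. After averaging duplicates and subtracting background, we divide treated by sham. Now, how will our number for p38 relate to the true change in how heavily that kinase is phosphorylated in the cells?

I'll begin with what the spot measures. It captures p38 and reports the phosphorylated form, so my ratio compares phospho-p38 per 300 µg of lysate protein. That equals the change in the fraction phosphorylated provided total p38 stays about the same.

Could cadmium change the total enough to fool me? To produce even a twofold signal by abundance alone, p38 would have to double relative to other proteins within three hours. It is a fairly stable, constitutively expressed kinase, regulated mainly by phosphorylation within minutes, and cadmium stress tends to slow general translation. Any abundance change should be small beside the activation I expect.

I also wonder about toxicity, since 100 µM cadmium is a strong dose without serum to bind it. Extensive leakage or detachment could alter the population I collect. At three hours, though, I expect stress signalling to be well ahead of wholesale cell loss, and equal protein loading compensates for modest losses. The inhibitors should preserve phosphorylation in both lysates.

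Then there is the arithmetic of the ratio. If the sham spot is barely above background, a small subtraction error changes the fold value considerably. That would blur the size of a strong increase without reversing it, and I can see from the raw spots whether it applies. Recording in the linear range removes detector saturation, although antibody binding need not be perfectly proportional.

I therefore expect the p38 ratio to be above one and to be a fair, semi-quantitative reflection of a real increase in phosphorylation. It gives the direction and approximate size of the change, averaged over the cells at three hours, and changes in total p38 are unlikely to distort it materially.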